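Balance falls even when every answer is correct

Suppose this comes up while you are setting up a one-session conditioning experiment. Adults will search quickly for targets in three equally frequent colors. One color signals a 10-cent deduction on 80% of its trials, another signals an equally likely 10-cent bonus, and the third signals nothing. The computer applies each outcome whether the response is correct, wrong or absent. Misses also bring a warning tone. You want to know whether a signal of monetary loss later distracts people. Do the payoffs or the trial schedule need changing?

Compare what a participant gets for answering with what they get for missing the same target. Here the loss color averages 0.8 × (−10) = −8 cents in both cases. The deduction follows the color regardless of the response, so a balance that drops on correct trials is the program working as intended.

Trouble arises in a similar-looking design, where only correct answers trigger the loss and the goal is to punish attending. Skipping then saves money, and experimenters are tempted to impose a larger fine for misses, which ends up rewarding attention. In single-session color search with 10-cent stakes and negative feedback for misses, that fine is unnecessary, since people average about two-thirds correct on the losing color without it. That design needs free misses, equalized correct counts and a pilot of persistence and learning.

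In your experiment, skipping saves nothing and answering avoids no deduction. Your question concerns a color that predicts loss, which is just what these payoffs create. Continue in the ordinary way.

1. Rotate the colors through the loss, bonus and neutral roles across participants, so that differences in visibility are not confused with value.
2. Present the colors equally often in shuffled order. Outcomes arrive on missed trials too, so the number of outcomes delivered does not depend on accuracy.
3. Keep the warning tone and the usual instruction to respond quickly and accurately.
4. After training, present each color as a distractor in a shape search with no money at stake.
5. For each person, subtract mean correct response time with the trained neutral distractor from that with the loss distractor, and do likewise for the bonus color. All three colors have been targets, so they share that history.
6. Report the loss contrast as the effect of a loss-predicting signal, since attending itself was never penalized.

Leave the payoffs and schedule as they are, and begin testing.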